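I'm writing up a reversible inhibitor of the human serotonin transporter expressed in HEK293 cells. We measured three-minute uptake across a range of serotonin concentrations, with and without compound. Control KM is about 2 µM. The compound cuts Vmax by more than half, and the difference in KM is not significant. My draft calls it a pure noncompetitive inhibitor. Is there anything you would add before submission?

Write “apparently noncompetitive” until you have compared full inhibition curves at 0.1, 2 and 10 µM serotonin, run together with equal preincubation and linear uptake. Serotonin enriches inward-facing transporters, so compounds favoring them gain potency, while scatter can conceal the lowered KM.

Compute R = IC50(0.1 µM)/IC50(10 µM) and its confidence interval. Expect about 0.2 for competitive, 1 for pure noncompetitive and 20 for uncompetitive inhibition. A value around 3 suggests mixed binding. These benchmarks have been checked with few compounds, so treat them as guides. Keep “pure” only if the interval is narrow and includes 1.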